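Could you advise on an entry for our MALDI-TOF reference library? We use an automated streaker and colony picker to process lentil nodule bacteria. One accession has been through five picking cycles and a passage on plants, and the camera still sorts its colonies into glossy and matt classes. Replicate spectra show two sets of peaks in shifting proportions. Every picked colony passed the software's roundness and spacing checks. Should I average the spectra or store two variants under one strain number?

Hold the entry, because either choice could put two organisms under one name. Your camera cannot tell whether a round colony grew from one cell or from different bacteria stuck together. Such partners can survive every picking cycle and occupy the same nodule.

1. Disperse single colonies by hand in buffer with sodium deoxycholate, giving them five minutes on the vortexer's highest setting. The treatment has had little testing, so compare several low concentrations with plain buffer. Reject any that eliminates a colony class.
2. Spread dilutions and delay the final imaging for at least seven days, so that slow growers are included.
3. Subculture several colonies per class. Require uniform descendants and matching BOX-PCR patterns from three independent cultures of each line.
4. Collect new spectra, sequence 16S rRNA genes, and test each line separately on lentil with uninoculated controls. Compare fingerprints between lines even if their species names agree.

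Give stable, genetically distinct lines their own entries and retire the old spectra. Variants of one strain become a reasonable reading if the classes match genetically, particularly if dispersed cells keep producing both.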